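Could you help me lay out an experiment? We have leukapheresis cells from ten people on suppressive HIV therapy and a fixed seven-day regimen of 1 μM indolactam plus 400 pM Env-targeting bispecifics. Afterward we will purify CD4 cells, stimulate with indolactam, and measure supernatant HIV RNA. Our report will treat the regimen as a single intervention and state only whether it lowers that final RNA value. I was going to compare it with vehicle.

Vehicle is the right comparator. Indolactam pretreatment on its own lowers re-stimulated RNA in a sizable share of donors, which matters when someone wants to know what the bispecifics contribute. That question calls for agonist-only and irrelevant-bispecific arms. You are evaluating the regimen as one intervention, so whatever indolactam does belongs in the effect you are measuring.

1. Decide beforehand on the smallest reduction of interest and on how you will handle values below the quantification limit. Choose cell input and replicate number with that reduction in mind, since inducible cells are rare and wells vary.

2. Divide each donor's mononuclear cells between vehicle and the full regimen, with equal numbers of replicate cultures. Match solvent, density, and feeding, and keep antiretrovirals present throughout to prevent new infection.

3. On day seven, wash the cultures and purify CD4 cells. Count them, and plate the same number of viable cells per well in both arms.

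4. Stimulate both arms with 1 μM indolactam. The vehicle arm needs this final stimulation too, so that you compare induced output with induced output.

5. Collect supernatants three days later. Extract and quantify each donor's samples together to keep batch differences out of the comparison.

6. Calculate the regimen-to-vehicle ratio for each donor. Analyze the log ratios with the donor as the unit of replication, treating readings below the quantification limit as bounds.

7. Show every donor's ratio alongside the overall estimate and its confidence interval, so readers can see both the size of the change and its consistency.

Go ahead with your two arms and spend any spare cells on replicates. If the interval lies below one, report that the regimen lowers re-stimulated HIV RNA relative to vehicle.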